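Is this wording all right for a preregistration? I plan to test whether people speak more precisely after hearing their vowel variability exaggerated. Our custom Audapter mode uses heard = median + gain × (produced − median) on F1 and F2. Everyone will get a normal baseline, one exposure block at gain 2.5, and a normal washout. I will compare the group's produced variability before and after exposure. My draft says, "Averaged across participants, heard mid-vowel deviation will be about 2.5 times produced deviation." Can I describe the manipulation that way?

Yes, that sentence is fine.

The setting in this mode does become misleading when it is used to shrink natural variability. At gain 0, which on paper removes all deviation from the median, the recorded feedback still contains about half of it at mid-vowel. Someone running that condition needs to measure the ratio of heard to produced deviation for each speaker before saying how much was removed.

Your only altered block uses gain 2.5, and at that setting the mode delivers the intended magnification on average. Your sentence is about the group average at mid-vowel, so it claims just what the mode provides. You can run the experiment in the ordinary way.

1. Collect the baseline with normal feedback, and calculate each participant's median F1 and F2 for each vowel. These are the centers around which deviations will be magnified.

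2. Load those medians and run the exposure block at gain 2.5. A production 20 Hz above its median then has an intended feedback value 50 Hz above it.

3. Return to gain 1 for the washout, keeping the words and recording conditions the same as at baseline.

4. Track the produced F1 and F2 over 40–60% of each vowel. Convert each to cents with c = 1200 × log2(F / median), using the baseline median, and calculate each trial's distance as D = sqrt(c1² + c2²).

5. Average D within each participant and phase, and make your planned paired comparison of baseline with washout.

6. In the methods, give the feedback equation, the gain and the analysis window, so readers can see what the factor of 2.5 refers to.

There is no reason to adjust your gain or discount the stated magnification. Keep "averaged across participants" and "about" in the sentence, and submit the preregistration with the gain at 2.5.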